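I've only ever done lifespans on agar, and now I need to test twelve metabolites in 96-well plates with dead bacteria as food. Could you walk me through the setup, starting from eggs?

I'd use S complete at 20°C throughout.

- Hatch bleached eggs overnight without food.
- Raise L1s on live OP50 plates, then wash thoroughly at L4. Dead food can slow development, and with heat-killed bacteria in liquid, even a half ration may arrest larvae as dauers.
- Dispense about ten per well in 150 µL with 6 mg/mL (wet weight) washed, paraformaldehyde-killed OP50, 50 µg/mL carbenicillin and 120 µM FUdR to block progeny. Streak the food first to confirm killing.
- Next day, add pH-neutralized metabolites at three doses, six to eight wells each, with vehicle controls on every plate.
- Fill edge wells with water and seal against evaporation. Air twice weekly and refeed before wells clear.
- Score movement three times weekly after shaking, using an inverted microscope.

Record starting counts, exclude crowded wells and repeat hits in three independent cohorts.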